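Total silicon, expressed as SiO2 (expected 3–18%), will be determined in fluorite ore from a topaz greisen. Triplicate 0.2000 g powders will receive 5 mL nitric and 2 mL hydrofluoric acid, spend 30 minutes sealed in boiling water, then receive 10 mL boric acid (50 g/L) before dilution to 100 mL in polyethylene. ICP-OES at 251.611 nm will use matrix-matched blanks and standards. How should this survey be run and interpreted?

ICP-OES measures the silicon that reaches solution. Sealed nitric–hydrofluoric acid at 100 °C attacks finely ground quartz and many silicates, but topaz largely survives, and this ore is likely to contain it. Topaz is roughly one-third SiO2, so every 10% in the ore would hide about three percentage points, a serious loss against 3–18%. Triplicates could agree closely while all reading low, and matrix-matched standards would not reveal it.

These results will therefore be read as acid-soluble silicon only. For totals, fuse the powders with sodium peroxide in zirconium crucibles, use flux-matched standards, and verify recovery with a topaz-bearing reference material. A single correction factor will not work, because topaz content varies between samples.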